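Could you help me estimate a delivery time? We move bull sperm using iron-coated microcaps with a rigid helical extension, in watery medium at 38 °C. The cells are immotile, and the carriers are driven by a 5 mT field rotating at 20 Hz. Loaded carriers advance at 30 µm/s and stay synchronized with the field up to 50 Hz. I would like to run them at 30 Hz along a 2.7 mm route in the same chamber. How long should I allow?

Allow about a minute, using ordinary scaling for a rigid magnetic screw.

Speed forecasts for capped sperm need extra care when the cell's own beating provides the thrust. In that case, a static steering field restrains the head and can increase the distance covered per beat, probably by altering the flagellar wave. Your cells are immotile and the rotating field does the work, so there is no beat to respond. Each cell is passive cargo whose drag is already included in your loaded speed.

While a helix keeps pace with the field, its speed is approximately proportional to rotation frequency. Yours advances 30/20 = 1.5 µm per turn. At 30 Hz it should therefore move at 45 µm/s, and 2,700 µm will take 60 seconds.

Keep the field strength, medium and distance from the chamber floor as they were. Your chosen frequency is comfortably within the synchronized range. Time the first few loaded carriers to see how much they vary, and add whatever you normally need for turns and release.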